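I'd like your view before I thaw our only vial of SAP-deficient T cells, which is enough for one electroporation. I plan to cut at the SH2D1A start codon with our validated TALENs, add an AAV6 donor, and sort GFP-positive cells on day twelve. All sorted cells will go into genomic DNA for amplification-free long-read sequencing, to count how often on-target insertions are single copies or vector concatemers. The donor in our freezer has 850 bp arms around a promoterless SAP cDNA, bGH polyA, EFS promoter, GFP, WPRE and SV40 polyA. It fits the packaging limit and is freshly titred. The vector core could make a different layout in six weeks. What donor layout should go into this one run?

Start with what this run has to deliver. You want to count structures at the target locus, so the donor must mark edited cells without hiding either single copies or concatemers. How well it restores SAP hardly enters into that count.

Your GFP has its own promoter, which means it can glow from unintegrated vector or from insertions elsewhere. That would matter if fluorescence were your measure of editing. Here it only enriches the sample, and twelve days of division should dilute much of the free vector. What remains can be recognised, because only a true insertion joins donor sequence to chromosomal DNA beyond the homology arms.

Would a promoterless GFP still be better? It would give a purer sort, but fluorescence would then depend on a correct junction and on native SH2D1A expression. You could lose some of the untidy insertions you want to count, and you would wait six weeks to do so.

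Next, consider whether the cassette could confuse the reads. Its two polyadenylation signals are different, so there is no large internal repeat to mimic a second copy. It also fits the capsid, giving no particular reason to expect truncated genomes. Without amplification, there are no PCR chimeras to mistake for concatemers.

Two plausible biases remain, and they pull in opposite directions. Extra copies may make cells brighter, so a tight gate could inflate the concatemer fraction. Long insertions are harder to read from end to end, so demanding complete reads could deflate it. Neither calls for a new vector.

I would use the freezer donor as it stands. Collect the whole GFP-positive population, including dim cells, and classify only reads anchored in flanking chromosome that extend far enough to reveal either the opposite flank or a second copy. I am fairly confident that this layout suits your question, though the DNA yield from one vial is less certain.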